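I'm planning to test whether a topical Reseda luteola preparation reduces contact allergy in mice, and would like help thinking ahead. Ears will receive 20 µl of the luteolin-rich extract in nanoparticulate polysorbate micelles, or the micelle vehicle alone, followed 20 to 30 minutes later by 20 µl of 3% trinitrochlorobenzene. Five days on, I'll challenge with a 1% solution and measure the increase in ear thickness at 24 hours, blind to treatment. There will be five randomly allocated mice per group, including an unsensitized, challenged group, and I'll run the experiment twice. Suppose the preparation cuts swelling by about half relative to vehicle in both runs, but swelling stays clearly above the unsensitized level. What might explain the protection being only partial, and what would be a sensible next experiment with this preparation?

The sensitizing dose contains 600 µg of trinitrochlorobenzene, about 2.4 µmol. Assuming roughly 0.1–1% luteolin, the preparation supplies 0.07–0.7 µmol, of which only part enters living skin within 30 minutes. Luteolin need not match the hapten mole for mole to dampen inflammatory signalling, but it is likely to be metabolized and cleared within hours, while haptenated proteins and dendritic cell activation persist for a day or more. Little should remain at challenge. Antioxidant action also leaves hapten binding and oxidant-independent danger signals largely intact.

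The micelles could alter hapten penetration, but the vehicle group receives the same detergent, so they are unlikely to explain a halving. Other plant constituents could contribute. That would matter for a claim about luteolin, but the claim here concerns the whole preparation.

The likeliest reading is real protection, limited by the amount and duration of a single application against a strong sensitizer. The sensible next experiment is a dose series, for example at one-third, one and three times the present concentration with matched polysorbate, plus an arm treated repeatedly around sensitization and another also treated before challenge. Challenge should be on a previously untreated ear. Greater protection would indicate limited exposure, whereas a plateau near half would suggest pathways that the preparation does not affect.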